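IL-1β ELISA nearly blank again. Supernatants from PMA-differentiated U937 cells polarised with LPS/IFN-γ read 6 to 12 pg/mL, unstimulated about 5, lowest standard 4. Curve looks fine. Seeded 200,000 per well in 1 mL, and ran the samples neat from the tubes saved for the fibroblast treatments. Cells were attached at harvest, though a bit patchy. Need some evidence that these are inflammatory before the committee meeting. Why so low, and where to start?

Start with when those tubes were collected. Medium for fibroblasts is often harvested after washing out LPS/IFN-γ, which can discard the early IL-1β and TNF burst.

1. Timing may differ in U937s, so compare fresh supernatant from the first 24 hours of stimulation with your tubes. Dilution or repeated thawing also lowers readings.
2. Efficient IL-1β release usually needs a second, inflammasome signal. Prime spare wells with 100 ng/mL LPS for 3 to 4 hours, then add 10 µM nigericin or vehicle for an hour. A jump with nigericin supports this explanation. Keep these supernatants off your fibroblasts.
3. Your patchy cultures may be too dilute. Try 500,000 cells/mL.

For the committee, assay the early supernatant for TNF and IL-6, which need no second signal. If those are also flat, repeat with fresh LPS and check IL1B, TNF and CXCL10 by qPCR at 6 hours.

If only early medium contains the cytokines, your fibroblast treatments lack them too. Consider recombinant cytokines at the early concentrations, since leftover LPS/IFN-γ affects fibroblasts directly.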